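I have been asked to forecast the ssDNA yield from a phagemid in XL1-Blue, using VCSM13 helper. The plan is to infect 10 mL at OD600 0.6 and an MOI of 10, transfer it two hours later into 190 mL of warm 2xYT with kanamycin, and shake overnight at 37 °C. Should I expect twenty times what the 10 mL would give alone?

The factor of twenty assumes that cells born after a treatment will work as well as those that received it. Inheriting enough to survive selection doesn't guarantee that. Where production dwindles over generations, extra medium buys more cells without a matching amount of product.

Here the treatment is helper infection, and almost all the final population will be descendants. If they secrete poorly, my forecast will be too high, and a cloudy flask will give no warning.

My grounds come from a related pair, DH12S with M13KO7. There, yield can follow the number of cells first infected: infection near 0.6 gives several times more than at 0.05–0.1, and dilution afterwards can leave no detectable ssDNA, even at MOI 10. Fading with division is only a proposed reason. Labs disagree about the effect, and phage display strains are routinely diluted successfully, so for XL1-Blue I have just a suspicion.

I won't promise a figure until I have checked. I'll infect small cultures at 0.08 and 0.6 at one MOI, and dilute part of the denser one twentyfold after two hours. Next morning, I'll digest particles from 1 mL of each with SDS and proteinase K and run a 0.7% gel. Similar bands from diluted and undiluted cultures would support the forecast. If the diluted band is much weaker, I'll infect all 200 mL at the better density and leave it undiluted.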